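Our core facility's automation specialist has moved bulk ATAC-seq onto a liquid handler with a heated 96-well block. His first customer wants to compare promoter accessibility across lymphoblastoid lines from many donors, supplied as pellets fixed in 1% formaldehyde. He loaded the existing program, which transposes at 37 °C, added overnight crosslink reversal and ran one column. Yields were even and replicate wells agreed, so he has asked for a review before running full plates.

The pellets are crosslinked, yet the block still runs at the temperature intended for native nuclei. Agreement between wells cannot expose the cost, because every well shares it. With fixed input, tagmenting at 55 °C should give around one and a half times the transcription start site (TSS) enrichment, whereas with unfixed input it makes enrichment worse.

He should create a separate program that holds 55 °C for 30 minutes with the shaker off. Since this behaviour is not widely validated, he should run spare nuclei through both programs. The key number is aggregate coverage at the TSS summit divided by coverage 2 kb away. He should read it alongside mitochondrial content and nuclear reads in a common peak set, expecting little change in the latter.

If enrichment rises, all of this customer's plates should use the new program. The customer should hear that enhancer coverage will dip slightly and mitochondrial reads will increase. The sequencing quote should therefore cover at least the nuclear read target divided by one minus the measured mitochondrial fraction.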